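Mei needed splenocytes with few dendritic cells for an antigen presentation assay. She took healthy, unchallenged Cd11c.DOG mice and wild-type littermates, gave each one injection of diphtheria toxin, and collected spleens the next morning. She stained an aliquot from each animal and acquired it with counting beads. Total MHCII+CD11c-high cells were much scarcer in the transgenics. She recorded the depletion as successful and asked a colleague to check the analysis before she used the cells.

Mei's reading is sound. Total dendritic cell (DC) counts can mislead when toxin is given for days during ongoing inflammation, as in allergic lung, where CD64+ inflammatory DCs may accumulate and cover the loss of conventional DCs. Her animals were unchallenged and were sampled the morning after their only injection. There was no ongoing inflammatory response to fill the gate, and the total fell as expected. The ordinary count answers her question, and the review only needs to follow it through.

1. Gate cells by scatter, remove doublets and dead cells, and select CD45+ events. Apply the laboratory's usual lineage and macrophage exclusions.
2. Draw the MHCII+CD11c-high gate on the toxin-treated wild-type spleens, then apply it unchanged to every sample. Check that enough events were acquired to count the remaining cells reliably.
3. Convert events to absolute numbers. Cells per spleen equal (DC events / bead events) × beads added to the tube, divided by the fraction of the spleen suspension that was stained.
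4. Average those numbers within each genotype and calculate depletion as 1 − (mean transgenic count / mean wild-type count). Multiply by 100 to express it as a percentage. Her littermates are suitable controls because they received the same toxin.
5. Plot the individual animals, so that a missed injection cannot disappear into the average. Check each preparation against the residual DC level that her assay can tolerate before pooling anything.
6. Record the dose, the interval before harvest, the gate and the percentage depleted alongside the assay results.

With that arithmetic confirmed, Mei can report the reduction in total splenic DCs and use the cells as planned. She needs neither a larger panel nor another cohort to support that statement.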